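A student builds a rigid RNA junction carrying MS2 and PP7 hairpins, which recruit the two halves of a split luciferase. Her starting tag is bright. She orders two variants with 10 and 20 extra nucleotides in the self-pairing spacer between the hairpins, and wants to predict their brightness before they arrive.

Light output depends on whether the reporter halves face each other, and each base pair added between the hairpins turns one half by about 33 degrees.

**1. How far does each variant move the halves?**

Fold each complete tag and count the added pairs. This spacer supplies both strands, so expect 5 and 10 pairs. At 33 degrees and 0.28 nm per pair, the shifts are roughly 165 degrees with 1.4 nm, and 330 degrees with 2.8 nm. Multiplying nucleotides by 33 would wrongly credit the shorter variant with a full turn.

**2. Which variant should be brighter?**

The longer one should. A half turn can reduce signal to background even with flexible protein linkers. A full turn restores orientation, and the extra distance only dims the signal.

**3. How should she check?**

The rule is inferred from one scaffold family, so she should test a series spanning at least 20 added nucleotides at matched RNA amounts and check dark tags for misfolding. A trough followed by recovery supports rotation, since distance alone predicts steady decline.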